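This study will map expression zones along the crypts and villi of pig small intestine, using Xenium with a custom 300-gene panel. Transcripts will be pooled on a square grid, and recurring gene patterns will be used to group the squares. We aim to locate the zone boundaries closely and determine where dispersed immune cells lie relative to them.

We will first compare 10, 20 and 40 µm bins on one section, holding independent component analysis and clustering settings fixed. Cell-sized bins cannot be assumed suitable, because in mouse brain, with similarly sized panels, they can produce many components representing just one gene. Intestine needs its own check. We will record how often such components occur, but acceptance will require interpretable clusters and several concordant markers for each expected immune population. All remaining sections will be analyzed at the smallest width satisfying both requirements.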